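What, dear student, does it take to call a marker specific? Immunologists use CD66b to pull granulocytes out of blood. In patients with sepsis, however, some monocytic cells carry it weakly and come along too, so the granulocytes may be credited with another cell's transcripts and behaviour.

Embryologists likewise trust the Pdx1 promoter to act in pancreas and adjoining gut. Make it drive the growth factor FGF10 in mice, and the lung can develop abnormally, probably because the factor preserves early lung cells that would otherwise soon switch the promoter off.

In both, the accepted territory was drawn from an incomplete search. That brings me to your plan.

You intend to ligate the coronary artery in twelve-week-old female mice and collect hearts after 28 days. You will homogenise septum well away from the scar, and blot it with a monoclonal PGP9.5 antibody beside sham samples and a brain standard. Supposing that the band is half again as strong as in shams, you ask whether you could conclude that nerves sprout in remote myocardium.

You would also be naming a cell from a single label, so anything else expressing it would be entered under that name. Your nerves stand where the granulocytes and pancreas stood, and heart muscle where the monocytes and lung did. You could announce sprouting in a septum that had lost fibres.

We needn't rely on analogy, because cardiomyocytes are known to make PGP9.5. They produce its rise after infarction, which reaches remote muscle and is still present at 28 days. Nor does this source need illness or a transgene to matter: it provides perhaps 70–85% of the protein in healthy mouse myocardium. Even your sham band doesn't measure innervation, and you could conclude only that total myocardial UCHL1 rose.

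To test sprouting, keep septal tissue for sections. Stain PGP9.5 with troponin T, exclude the myocytes, and calculate fibre area over myocardial area for each heart. Record myocyte size, since hypertrophy dilutes density, and claim sprouting only if an independent marker such as tyrosine hydroxylase agrees.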